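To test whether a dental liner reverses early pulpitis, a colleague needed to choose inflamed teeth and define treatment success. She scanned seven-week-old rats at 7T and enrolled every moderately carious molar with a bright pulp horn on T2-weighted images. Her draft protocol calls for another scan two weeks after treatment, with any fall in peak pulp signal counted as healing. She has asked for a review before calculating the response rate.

This response rate would not measure healing. Almost all sound molars at this age have bright horns, so the entry rule does not identify pulpitis. The success rule could reward deterioration, because severe inflammation around an exposure appears dark. Inflammation can also spread without detectably raising the peak.

She should enroll by micro-CT lesion depth and compare treated with untreated teeth histologically. On follow-up MRI, she should flag brightness extending beyond that of age-matched sound horns, or focal darkening at an exposure, as probable worsening.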